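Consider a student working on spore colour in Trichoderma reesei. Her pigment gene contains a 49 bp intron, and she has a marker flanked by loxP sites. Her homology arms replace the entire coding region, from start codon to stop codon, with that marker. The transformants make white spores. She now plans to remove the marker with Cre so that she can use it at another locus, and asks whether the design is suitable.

Recall when a leftover loxP causes trouble. If a gene must work again after excision, a scar in a short intron can impair it despite preserved splice signals, so we prefer a site just upstream of the start codon. Labs report mixed results on that, and you would check your own excisants against wild type.

Here, however, the whole coding region is gone, intron included. There is no function to restore, and her design is fine. She should apply Cre, confirm marker loss by PCR, and reuse the marker. The spores should stay white.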